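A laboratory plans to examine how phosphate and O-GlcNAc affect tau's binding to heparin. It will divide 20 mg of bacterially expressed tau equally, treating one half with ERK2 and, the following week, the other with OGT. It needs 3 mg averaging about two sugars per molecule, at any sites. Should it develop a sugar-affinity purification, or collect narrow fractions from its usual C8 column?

Selecting by a small retention change is risky when another treatment has diversified the sample, since unrelated differences can overwhelm it. This is probably why phosphorylated tau shows no detectable O-GlcNAc enrichment on C8, and must receive its phosphates after enrichment.

Such interference requires phosphoforms in the material being fractionated. Here the kinase acts on a separate half, so the OGT product is unphosphorylated, and C8 works.

The laboratory should use its usual column, running roughly 20–40% acetonitrile in 0.1% TFA over 25 minutes. It should pool by mass, then desalt, reglycosylate and refractionate the poor fractions, to obtain about 3–3.5 mg.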